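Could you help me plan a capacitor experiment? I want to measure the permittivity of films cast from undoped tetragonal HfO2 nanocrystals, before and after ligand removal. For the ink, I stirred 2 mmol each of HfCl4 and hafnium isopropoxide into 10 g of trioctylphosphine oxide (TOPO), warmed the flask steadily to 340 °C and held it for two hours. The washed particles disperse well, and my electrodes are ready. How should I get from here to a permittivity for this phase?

Remake the ink first, because gradual warming gives monoclinic rods, and you would measure the wrong phase. Heat the degassed TOPO alone under argon to 340 °C, then tip in both precursors as one premixed dry powder, working behind a shield in the hood. This gives tetragonal dots, probably by skipping nucleation at lower temperatures. Adding at 390 °C gives slightly smaller dots of the same phase. Confirm the phase by diffraction before casting and again after ligand removal, since its survival through processing is untested. Then measure your capacitors.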